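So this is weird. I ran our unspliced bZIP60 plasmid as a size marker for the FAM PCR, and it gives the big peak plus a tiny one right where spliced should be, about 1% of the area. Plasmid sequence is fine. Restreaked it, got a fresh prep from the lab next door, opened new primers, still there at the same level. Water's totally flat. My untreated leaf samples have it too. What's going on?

The assay is almost certainly making that peak from unspliced template, since your controls argue against contamination. Water stays flat because it has no template.

1. Most likely, it's a PCR artifact of the double hairpin at the splice site, perhaps from polymerase skipping. Betaine at 1 M, 5% DMSO, fewer cycles or another polymerase may reduce it.
2. Less likely, some full-length product stays folded in the capillary and runs fast. Dilute it in fresh formamide, heat at 95°C for three minutes, snap cool and reinject. If the peak's share drops, it's folding.

For now, don't call that peak basal splicing, as background could explain all of it. Amplify genomic DNA replicates alongside your leaves at similar unspliced input, plus IRE1 double mutant cDNA if available. With both peaks in the linear range, percent spliced is 100 × (f − b) / (1 − b), where f and b are the sample and genomic spliced fractions. Only count signals over three standard deviations above mean background. Junction-specific qPCR can cross-check low levels, but still needs the plasmid as a negative control.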